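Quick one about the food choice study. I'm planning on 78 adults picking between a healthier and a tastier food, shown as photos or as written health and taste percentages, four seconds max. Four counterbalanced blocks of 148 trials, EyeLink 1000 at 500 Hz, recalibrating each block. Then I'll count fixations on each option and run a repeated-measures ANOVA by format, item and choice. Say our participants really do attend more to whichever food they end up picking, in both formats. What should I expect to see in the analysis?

You're counting fixations, which ignores their length, but within four seconds, counts and total looking time track each other closely. To hide the effect, fixations on the chosen food would have to be longer without being more numerous, whereas extra attention normally brings extra fixations. Text and photos may differ in fixation length, but both options in a trial share that.

So expect an item-by-choice interaction: more fixations on the healthier food when it's picked, and more on the tastier one when that's picked, in both formats. With 78 people and 592 trials each, you should detect it comfortably. A three-way interaction would mean that the advantage differs in size between formats.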